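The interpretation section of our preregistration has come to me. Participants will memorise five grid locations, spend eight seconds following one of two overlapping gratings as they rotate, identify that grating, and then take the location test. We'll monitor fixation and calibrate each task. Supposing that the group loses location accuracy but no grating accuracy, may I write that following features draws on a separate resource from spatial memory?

Drawing the timeline, I get a short bar lying entirely within a long one. That makes the comparison lopsided. Whatever occupies the long bar must outlast the other task, and people probably put that other task first. A shared resource could therefore produce only one visible deficit.

My long bar is location memory, so the supposed result is just what the schedule might produce. Colour memory wrapped around dot tracking often gives this pattern, despite calibration and an initial tracking response. I don't know that gratings follow suit, but I could be announcing separate resources on the strength of trial order.

I'll write that a missing grating cost would be weak evidence in this design, and add the experiment that could test it. Locations and the target-grating cue will come on together. Both probes will come on together too, followed by one randomly chosen question. I'll aim for baselines near 75% and inspect individuals, since averages can hide different patterns. If both tasks then suffer, I'll drop the claim of independence.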